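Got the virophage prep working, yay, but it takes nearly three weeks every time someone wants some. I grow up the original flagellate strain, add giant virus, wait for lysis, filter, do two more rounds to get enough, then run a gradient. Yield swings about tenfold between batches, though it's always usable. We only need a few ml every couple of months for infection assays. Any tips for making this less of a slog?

Make a bigger batch and hand out aliquots. At your rate, 30 to 50 ml could cover a year if it keeps, and everyone gets the same material, so the yield swings matter less.

Keep it sterile-filtered at 4 °C in the dark. Shelf life is uncertain, so measure infectivity by endpoint dilution with helper virus at the start, after two weeks and before each use, because qPCR counts can hold steady while infectivity falls.

Mavirus-like particles may not survive freezing, and the original strain can release a different mixture at each induction. If yours is that type, let helper-free filtrate integrate for a week in a host lacking inducible virophages, then clone and freeze qPCR-positive cells. Inducing a thawed clone with giant virus, plus one low-dose amplification in unmodified host, should give the same variant each time. Test a vial before relying on it.

When stocks run low, seed the next batch from a refrigerated, still infectious early passage instead of starting over. Coinfect exponentially growing cells with that and giant virus, and one round will often be enough, taking about a week. Try a few virophage doses in small flasks first, since too much suppresses the helper it depends on. Going back to the same seed each time also limits drift.

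You can probably drop the gradient too. For routine infection assays, clarified lysate passed through a 0.1 µm filter is usually fine, once you've checked that it doesn't lyse host cells on its own. Concentrate it on a 100 kDa filter if it's too dilute, and save the gradient for work that needs pure particles, such as proteomics.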